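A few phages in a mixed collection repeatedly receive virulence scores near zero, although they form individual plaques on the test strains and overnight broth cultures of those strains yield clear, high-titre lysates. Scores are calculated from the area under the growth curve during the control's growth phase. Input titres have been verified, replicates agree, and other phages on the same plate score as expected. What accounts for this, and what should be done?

The likeliest explanation is that these phages lyse the culture after your scoring window closes, as certain jumbo phages do. With slow adsorption, a long latent period or a small burst, infected cultures can track the control throughout its growth phase and collapse later. The areas are then almost identical, even though the plaques and lysates show productive infection. Lysis inhibition in T4-like phages can have the same effect.

Look at the full curves first, or rerun these phages for 24 hours at MOIs of 0.01, 0.1, 1 and 10, reading every 10 minutes with an untreated control and a phage that scores well. Fill the outer wells with water to limit evaporation. A fall in OD relative to the control after your usual cutoff confirms it.

If so, keep the existing score as a measure of early killing, and judge host range by the area over a fixed 0 to 24 hours for every phage. Try a longer run if cultures are still clearing at the end. Also record time to lysis and the drop from peak OD, because a late lyser and a fast phage whose host regrows can score alike. Report these phages as late lysing so that nobody discards them as inactive.

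If the wells never clear, the difference probably lies between plate and broth conditions. Match the medium, calcium, magnesium, inoculum and MOI to your lysate preparations, and improve shaking. Should OD still show nothing, titre the wells at the start and end to measure amplification, and use viable counts to measure killing.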